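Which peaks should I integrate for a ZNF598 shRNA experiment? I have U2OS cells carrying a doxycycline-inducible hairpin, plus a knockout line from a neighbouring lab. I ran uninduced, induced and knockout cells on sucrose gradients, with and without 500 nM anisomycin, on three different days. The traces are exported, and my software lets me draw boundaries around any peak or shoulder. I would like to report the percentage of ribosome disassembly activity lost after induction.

Integrate the polysomes, the 60S peak and the 80S peak. Cells lacking ZNF598 hold on to more polysomes under anisomycin and accumulate less of both 60S and 80S, so all three carry information.

It is tempting to use halfmer shoulders, since splitting can strand a 40S on the mRNA. But anisomycin generates halfmers without ZNF598, and their survival would not mean that your hairpin failed. Mark them off consistently and list them separately. Adding them dilutes the apparent inhibition, and scaling them to your knockout divides by almost nothing.

Convert each of the three areas to a fraction of total ribosomal signal, then take Δ as plus-anisomycin minus no-anisomycin. Your percentage is:

100 × (Δuninduced − Δinduced)/(Δuninduced − Δknockout).

Within each day, average the readouts whose control gap comfortably exceeds replicate variation, and use the three days for your error bars. Check that induction leaves unstressed traces alone, and try doxycycline on the knockout, since altered translation can imitate inhibition.

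This pattern has only been established in one neuroblastoma line, and the combined score still needs validation, so first see whether your own controls reproduce it.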